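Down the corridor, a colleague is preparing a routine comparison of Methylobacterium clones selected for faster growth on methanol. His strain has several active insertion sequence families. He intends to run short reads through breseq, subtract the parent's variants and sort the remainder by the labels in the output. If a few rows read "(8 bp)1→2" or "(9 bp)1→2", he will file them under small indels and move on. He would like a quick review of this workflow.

A short stretch of DNA becomes two copies either when replication slips or when an insertion sequence duplicates its target on entry. In Halobacterium short-read data, breseq can report the second event as the duplication alone, leaving a kilobase or more unmentioned. Whether this carries over to Methylobacterium is unsettled, but with active elements in the strain, he should treat duplications of target-site length as probable insertions. His sorting step needs changing, because it takes the absence of an element's name as proof of a small event.

His existing reads offer a quick check. At one flagged site, he should search the clipped read ends from both sides against his organism's insertion sequences. An insertion will give matches to opposite ends of one element. A tandem duplication will give reads crossing both copies and both unique flanks.

He should file a row under small indels only with that spanning evidence. For every flagged site the reads leave unclear, he should run flanking PCR, size the product against the reference and Sanger-sequence it.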